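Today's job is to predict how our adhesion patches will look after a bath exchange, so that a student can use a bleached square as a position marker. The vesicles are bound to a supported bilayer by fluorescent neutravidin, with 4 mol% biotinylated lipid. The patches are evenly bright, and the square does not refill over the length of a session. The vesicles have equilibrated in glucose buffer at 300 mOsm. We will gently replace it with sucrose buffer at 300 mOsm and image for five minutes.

Can I trust the lack of recovery to hold through the exchange? It would mislead me if the bonds came under load. A hyperosmotic shock draws water out of the vesicle and into the contact, where blisters stretch the bonds and push them aside, leaving dark holes even in a layer that looks frozen. That requires an osmotic pressure jump above roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy.

Here both buffers are 300 mOsm, and neither sugar crosses the membrane appreciably in five minutes. There is essentially no pressure jump, so nothing will inflate a blister. The bonds are left with thermal motion, which is exactly what the bleaching tested.

I will make the ordinary prediction. Each patch should keep its area and its even brightness, and the square should stay dark and in place. The student can take a reference image, exchange the bath, refocus and align the later frames on the square, applying the usual background subtraction and photobleaching correction.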